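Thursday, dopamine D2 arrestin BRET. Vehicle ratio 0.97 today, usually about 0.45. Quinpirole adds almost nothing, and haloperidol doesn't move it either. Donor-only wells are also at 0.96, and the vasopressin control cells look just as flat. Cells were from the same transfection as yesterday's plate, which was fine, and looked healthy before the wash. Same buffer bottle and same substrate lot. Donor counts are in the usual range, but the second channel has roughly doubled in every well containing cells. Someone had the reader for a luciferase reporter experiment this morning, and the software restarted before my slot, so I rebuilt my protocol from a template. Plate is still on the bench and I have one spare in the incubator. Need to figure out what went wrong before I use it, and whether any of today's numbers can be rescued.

My best bet is that the rebuilt protocol has the wrong acceptor filter. Donor-only wells have no acceptor, so their 0.96 means donor light is reaching the second channel. A ratio near 1 with normal donor counts suggests I'm reading much the same light twice, which would also flatten both receptors. The template may have selected the donor filter for both channels, or this morning's user may have swapped the optic module.

I'll compare today's file metadata with yesterday's, checking filters, channel order, gain and integration time, then look at what is physically installed. For Rluc with YFP or Venus, I want about 480 nm for the donor and 530 nm for the acceptor. The other candidate is a higher gain or longer integration on channel two, but that would scale everything up and preserve the quinpirole fold change. Dividing each well by vehicle will show whether a normal response is hiding there.

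Before touching the spare, I'll restore yesterday's settings and reread the bench plate, adding fresh substrate if counts have faded. Donor-only should drop to its usual value, vehicle should return to about 0.45, and quinpirole should separate from it. The cells have been sitting out, so a weak drug response won't worry me if the baselines recover. If donor-only stays near 0.96, I'll try another reader or ask whoever maintains this one to check the filters, and leave the spare in the incubator.

If the filter was wrong, today's ratios can't be rescued, because the acceptor signal was never separated and subtracting donor-only won't recover it. If it was only gain or timing, and nothing saturated, I can use fold change over vehicle and note the deviation. The reread is just a diagnostic, given the extra time in drug.

Once the baselines are right, I'll run the spare, save the protocol under my own name and export a copy that will survive the next restart.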